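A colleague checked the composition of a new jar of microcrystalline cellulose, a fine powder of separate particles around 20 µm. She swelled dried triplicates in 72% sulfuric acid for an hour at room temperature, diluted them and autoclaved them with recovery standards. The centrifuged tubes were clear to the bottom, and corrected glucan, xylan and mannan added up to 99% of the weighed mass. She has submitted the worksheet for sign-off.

The usual one-hour swell has a weakness, which is that it can leave coarse, agglomerated microcrystalline cellulose partly undissolved, probably because acid is slow to reach the interior. Glucose then comes out low and hemicellulose takes too large a share of the sugars, with little warning from crystallinity. For those grades, ball-milling followed by four hours of swelling at room temperature is a reasonable starting point.

This jar, however, holds separate particles of about 20 µm. There are no large agglomerates to penetrate, and an hour normally suffices for powder this fine. Her observations agree, since centrifugation brought down nothing and the polymers account for essentially the whole sample. She calculated that total against the dry mass she weighed, so it is a real test of completeness.

The worksheet can be signed as it stands. She should report the mean and spread for each polymer, together with the total recovery and the hydrolysis conditions. There is no reason to mill this material or repeat the analysis with a longer swell.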